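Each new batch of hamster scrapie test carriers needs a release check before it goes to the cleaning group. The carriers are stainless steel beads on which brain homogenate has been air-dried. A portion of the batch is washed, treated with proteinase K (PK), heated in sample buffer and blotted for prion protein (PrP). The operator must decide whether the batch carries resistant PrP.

1. Judge the batch against identically prepared uninfected beads, and accept surviving PrP even at its undigested position. Digestion on steel can weaken bands without the familiar 6–8 kDa drop, so demanding that drop could reject good batches.
2. Run both bead types and both liquid homogenates with and without PK, starting at 25 µg/mL for 30 minutes at 37°C. Shake to keep the beads suspended.
3. Add reducing buffer straight to the digest to retain fragments, and heat at 95°C for 10 minutes. Blot equal bead equivalents with a core antibody, handling everything as infectious.
4. Require clear starting signal on both bead types and none on digested uninfected beads, since this excludes protection by steel alone. Titrate PK if they fail to clear.
5. Verify that uninfected homogenate clears and infected homogenate shifts, which confirms normal enzyme action.
6. Record band positions across 19–35 kDa. The unshifted pattern rests on limited evidence from a mouse-adapted strain, so hamster material may differ.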